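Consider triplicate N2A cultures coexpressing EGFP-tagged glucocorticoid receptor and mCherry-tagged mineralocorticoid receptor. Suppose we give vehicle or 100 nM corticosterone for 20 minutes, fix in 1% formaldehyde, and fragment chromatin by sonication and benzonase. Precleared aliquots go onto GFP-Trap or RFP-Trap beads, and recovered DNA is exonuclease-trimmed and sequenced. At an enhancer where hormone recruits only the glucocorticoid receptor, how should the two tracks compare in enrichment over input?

Let's draw the enhancer with EGFP-tagged glucocorticoid receptor crosslinked to it, and ask how that DNA could reach each bead. The GFP-Trap route is direct, and 20 minutes in 100 nM corticosterone is enough for nuclear entry and binding. For the same fragment to reach RFP-Trap, we need either mCherry on it or some unwanted capture.

Could RFP-Trap grab EGFP and make the receptors appear to share the site? To give a comparable peak, it would have to recover EGFP at a substantial fraction of its efficiency for mCherry. But these proteins come from a jellyfish and a coral relative, and share only roughly 30% of their sequence. Although mCherry has short GFP-derived ends, the nanobodies recognize folded surfaces that differ between the two. We can expect negligible cross-capture.

We might also wonder about formaldehyde linking the two receptors, since they can associate. That matters where mineralocorticoid receptor joins the complex, but here only the glucocorticoid receptor is recruited. Chance crosslinking to accessible chromatin could add a little background, though hardly a strong, hormone-dependent footprint.

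So we expect the GFP-Trap track to show clear enrichment over input after corticosterone, with sharp exonuclease borders around the bound element and little signal in vehicle. The RFP-Trap track should stay near background in both conditions.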